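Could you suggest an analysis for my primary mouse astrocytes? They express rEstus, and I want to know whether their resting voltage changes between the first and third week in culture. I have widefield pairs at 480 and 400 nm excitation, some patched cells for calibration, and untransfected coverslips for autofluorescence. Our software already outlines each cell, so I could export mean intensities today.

Replace those filled outlines with thin membrane bands drawn at 480 nm, trimming wherever they touch spots at 400 nm. Calculate background-subtracted F480/F400 from identical pixels, including in your patched cells.

Internal sensor can hide at 480 nm yet glow at 400 nm regardless of voltage. Whole-cell means then read too depolarized, and accumulation with culture age could mimic your effect. Untransfected coverslips cannot correct for sensor they never had.

The evidence is qualitative and from HEK293T cells, so compare both channels in your astrocytes at each age.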